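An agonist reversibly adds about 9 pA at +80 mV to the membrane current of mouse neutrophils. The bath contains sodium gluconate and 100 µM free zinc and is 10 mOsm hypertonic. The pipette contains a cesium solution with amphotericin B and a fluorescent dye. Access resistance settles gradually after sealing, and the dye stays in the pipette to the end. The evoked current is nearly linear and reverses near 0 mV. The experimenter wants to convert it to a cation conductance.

The amplifier reports the sum of all currents, so the two sets of traces contain

I(before) = I(background, before)

I(during) = I(background, during) + I(evoked).

Their difference equals the evoked current provided that the background holds still.

In ruptured whole-cell recordings from neutrophils, that condition often fails. Dialysis activates an anion current over several minutes, even in a slightly hypertonic bath, and gluconate carries enough of it to rival a signal this small. Such recordings need a blocker such as NPPB.

Here, electrical access comes through amphotericin pores, and the excluded dye shows that the patch never ruptured. The cytoplasm has not been washed out, so that anion current remains essentially absent. Ordinary subtraction is valid, and there is no reason to add a blocker.

1. Keep recordings with a steady seal, access resistance and baseline. Spontaneous NADPH oxidase activity can shift the baseline in this configuration.
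2. Correct the command voltages for the liquid junction potential.
3. Average several sweeps just before application and several at the response plateau.
4. Subtract at each voltage to obtain ΔI = I(during) − I(before). Constant leak cancels, while zinc suppresses proton current.
5. Confirm that the washout sweeps return to baseline.
6. Read the reversal potential, E, where ΔI crosses zero.
7. Because a linear current obeys ΔI = G(V − E), calculate G = ΔI/(V − E), or fit the slope across voltages.
8. Divide each cell's conductance by its capacitance before averaging across cells.

Taking the quoted voltages as already corrected, G is 9 pA divided by 80 mV, or about 0.11 nS. The experimenter can report this conductance from the existing recordings.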